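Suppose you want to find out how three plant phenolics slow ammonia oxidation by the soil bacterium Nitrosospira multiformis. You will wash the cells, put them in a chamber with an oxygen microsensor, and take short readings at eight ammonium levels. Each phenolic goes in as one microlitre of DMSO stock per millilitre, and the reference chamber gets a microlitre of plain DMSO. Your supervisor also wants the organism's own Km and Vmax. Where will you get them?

Most of you would fit the reference chamber's data. You would get a handsome curve, with Km and Vmax both about a third too low, because that is what 0.1% DMSO does to these cells. Findings vary among labs, so check yours. Split your cultures, run ammonium to saturation with and without solvent, and examine each parameter individually, since their ratio hides the drop. The phenolics still get compared with plain DMSO. Your supervisor, though, gets the solvent-free numbers unless both changes, confidence intervals included, stay inside your chosen tolerance.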